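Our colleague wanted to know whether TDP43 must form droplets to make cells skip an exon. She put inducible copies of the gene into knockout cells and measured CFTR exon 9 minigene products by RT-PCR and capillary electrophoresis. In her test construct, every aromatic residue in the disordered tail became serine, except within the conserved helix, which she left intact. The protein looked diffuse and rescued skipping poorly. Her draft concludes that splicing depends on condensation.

The conclusion does not follow, because her construct changes two things at once. Two tryptophans in the disordered flank of the helix support exon skipping, and droplets can form without them. Keeping the helix therefore does not protect splicing. Her mutant could fail through loss of those tryptophans even if condensation were irrelevant, and that is as true on an electropherogram as with a fluorescent reporter.

She should repeat the rescue as follows.

1. Change only the phenylalanines in the C-terminal disordered segments to serine, keeping the tryptophans, tyrosine and helix. This is the essential repair, since it blocks condensation while largely preserving skipping.
2. Change the two flanking tryptophans in a separate construct. Droplets accompanied by poor splicing point to a second job for those residues.
3. Image the variants at matched nuclear concentrations. If foci are too small to score, screen versions with a fluorescent protein in place of the RNA-binding domains.
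4. Test purified full-length proteins with and without RNA, up to about 8 micromolar, which exceeds the physiological level of roughly 5. A little RNA can restore slight condensation.
5. Titrate induction and calculate the skipped fraction as skipped product divided by the sum of skipped and included products, in molar terms. Plot it against protein abundance. Include wild type, a tail deletion and an RNA-binding deletion to put partial defects on a scale.
6. Measure endogenous targets in stable lines near normal expression. Broad aromatic mutants can look much worse on this minigene than on native transcripts.

If the phenylalanine mutant stays dispersed and rescues, that argues against a requirement for condensation, however badly her first mutant performs. The supporting evidence is limited to exon skipping in one cell line, so she needs these controls in her own cells. Submicroscopic assemblies, modest efficiency effects and neuronal roles would remain open.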